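Staining whole insect glands is meant to reveal which species carry lipid in their secretions. The dye must first cross the gland wall, however, and one species may exclude it while its relatives admit it. Every replicate then suggests a loss that puncturing the gland would disprove.

RNA labelling in whole flatworms also depends on entry. Cells near the surface shine while deeper ones stay dim, and a clearing solution evens out the signal, possibly by loosening fixed tissue. In both methods, the least accessible targets are consistently underreported.

**Apply it**

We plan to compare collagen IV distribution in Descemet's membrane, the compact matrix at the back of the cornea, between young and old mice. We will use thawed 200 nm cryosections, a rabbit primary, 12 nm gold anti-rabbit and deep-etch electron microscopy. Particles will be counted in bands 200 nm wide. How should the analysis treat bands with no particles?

| Part | Gland | Flatworm | Cornea |
|---|---|---|---|
| Agent | Dye | RNA probes | Gold conjugate |
| Obstacle | Wall | Overlying tissue | Possibly cross-linked matrix |
| False reading | No lipid | Little RNA at depth | No collagen IV |

A zero might record only that gold failed to enter. If older matrix is less permeable, it could mimic protein loss, and more mice would not correct that. This is unconfirmed for cornea, but kidney basement membrane can stain well for agrin by fluorescence and barely label with gold secondaries, probably through poor penetration.

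Settle the labelling before interpreting zeros. Loosening the matrix could shift the positions being measured, so add an unconjugated bridge instead. Block with IgG-free BSA, apply the primary, and try goat anti-rabbit IgG for two to three hours. Wash, then add gold anti-goat at about 1:15 for two hours. At both ages, compare two-layer, no-primary and no-bridge sections. Treat empty bands as unresolved until the three-layer pattern has been checked against super-resolution fluorescence on matching sections.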